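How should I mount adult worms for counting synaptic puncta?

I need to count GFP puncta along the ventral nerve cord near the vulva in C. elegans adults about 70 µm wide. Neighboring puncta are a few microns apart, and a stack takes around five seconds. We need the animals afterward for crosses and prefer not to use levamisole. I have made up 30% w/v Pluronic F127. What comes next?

Most people would put the worms straight into the gel, then add a little pressure if they wriggled. Neither is enough. Uncompressed adults crawl about 120 µm per five seconds, and with 40 µm spacers they still shift about a fifth as far, past several of your puncta. They need substantial friction from the glass, which comes when you flatten them to half their thickness or a little less. Then expect 1–2 µm.

Stir uniform 30 µm polystyrene beads into your solution at 4°C. Do not go down to 15 µm, which bursts adults. Pick about ten worms into 10 µL of buffer on a slide, ring the drop with suspension, and coat a coverslip. Press it gel side down until it sits on a single bead layer, finishing within two minutes. Let it set at room temperature.

Sessions of up to ten minutes are well tolerated. Afterward, raise the coverslip, add buffer, and pipette the worms onto a plate.

This has not worked equally well everywhere, so follow a punctum in several animals at five-second intervals. You may still need to register a few microns of internal motion.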